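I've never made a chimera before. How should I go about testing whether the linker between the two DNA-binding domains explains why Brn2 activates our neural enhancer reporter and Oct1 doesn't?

Make reciprocal swaps in the full-length proteins: Brn2 with the Oct1 linker, and Oct1 with the Brn2 linker. Loss of activity in the first suggests the linker is necessary, while gain in the second is the stronger evidence that it explains the difference.

Align the proteins and put the junctions at the conserved end of the POU-specific domain and just before the homeodomain's basic N-terminal arm, leaving the arm intact because it contacts DNA. Mark its whole run of arginines and lysines in each parent by eye, including any before the formal domain boundary. Each chimera should keep exactly the recipient's run, even if the protein's length changes, since gaining or losing a basic residue could pass for a linker effect. If a residue is ambiguous, build versions with and without it.

Order each swapped POU region as a synthetic fragment with 25 bp overlaps and insert it by Gibson assembly, which adds no extra residues. Use the same vector and tag for parents and chimeras, and sequence the whole plasmids.

In 24-well plates, start with 200 ng reporter, 10 ng Renilla and 10, 50 or 200 ng expression plasmid, topping up with empty vector. Run all four proteins and an empty control in triplicate on three days. Check expression by western blot, and include a simple octamer reporter to show that the chimeras still function.

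If activity follows the linker, swap its halves next. If it doesn't, exchange the whole POU domains to learn whether the flanking activation regions are responsible. I'd build that pair at the same time, since Oct1 is a weak activator on many reporters even when it binds well.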